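In two-photon printing of LCM-BA740 resin through a 4× objective with OrmoDev development, the height of a developed single layer overestimates the usable layer spacing, about fivefold at 80 mW and 50 mm/s. Tall blocks spaced too widely come out short, deformed or missing, so choosing the spacing from single layers can cost you the whole print.

The likely explanation is that the layers overlap too little to hold together during development. Whether they join weakly or never meet as predicted is not established, but you set the spacing the same way in either case.

In this system, at 80 mW and 50–200 mm/s, keep the spacing at 30 µm or less. That keeps blocks a few hundred micrometres tall intact, with no further tightening needed. Raising the power does not rescue wider spacing, and neither does slowing down within that speed range. Higher power and tighter spacing both make blocks taller and can overshoot the design height, so watch the final dimensions. One working recipe uses 800 nm light, 80 mW, 150 mm/s, layers 30 µm apart and lines 2 µm apart.

Single layers are still the right guide for parts only one layer thick, and for finding the minimum exposure that survives development. In this system, the power needed rises with scan speed. If even a single layer washes away, more power or slower scanning is the right remedy.

The size of the gap, if there is one, is not established for other resins, developers, objectives, line spacings or part sizes. When any of these differ, or you scan outside that speed range, run a check on one slide before printing a tall part.

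1. At your intended power and speed, print a single layer at the glass surface and blocks of realistic height, such as 100 × 100 × 300 µm. Use your planned spacing and a half, a fifth and a tenth of it.
2. Develop them as you would the real part, and view them from the side.
3. Record their shape and divide each block's measured height by its design height.
4. If even the single layer and the tightest block are lost, fix exposure or adhesion and repeat.

To save time, try faster scanning, confirming that blocks survive at that speed. Print the real part at the widest spacing that gives intact, developed multilayer blocks near their design height.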